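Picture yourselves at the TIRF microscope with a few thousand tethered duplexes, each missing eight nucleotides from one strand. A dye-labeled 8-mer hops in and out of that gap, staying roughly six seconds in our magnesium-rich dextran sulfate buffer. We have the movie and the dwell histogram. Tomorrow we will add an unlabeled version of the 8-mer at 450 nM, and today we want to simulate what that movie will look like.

Most of you would lower the arrival rate and leave the six seconds alone. After all, with no toehold, how could the newcomer affect a probe already in place? Yet at 100–600 nM, it can make those stays markedly shorter. Perhaps it gets in when an end frays, though nobody has proved that. Your simulation should let dwell fall together with total binding.

How far? You have to measure it. Run a concentration series, including zero, with the perfect match, and another with a single mismatch, which should suppress binding far less. Fit every histogram. If you need two lifetimes, average them by their populations. Now plot inverse mean dwell against concentration and try 1/τ = 1/τ₀ + kC. Put that fitted slope in your simulation, because rates borrowed from long duplexes can be much too slow.

Count arrivals separately, take faster frames to catch brief ones, and finally wash out the competitor to check for lost sites. Not every lab sees this shortening, so let your own histograms decide.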